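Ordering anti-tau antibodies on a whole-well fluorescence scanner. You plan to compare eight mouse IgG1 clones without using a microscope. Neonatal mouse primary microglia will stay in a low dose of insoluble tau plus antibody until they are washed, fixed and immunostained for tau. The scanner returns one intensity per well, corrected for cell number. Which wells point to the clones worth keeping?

Keeping the brightest wells could discard your most active clones. In cell imaging of this system, active IgG1 antibodies reduce tau staining, which reflects entry minus loss. For one antibody, preventing Fcγ receptor engagement is known to push staining to roughly double control.

Because you are reading whole wells, confirm the direction by scanning tau–antibody complexes on cells with and without anti-CD16/CD32 receptor blockade. If blocked wells are brighter, favouring high intensity will misrank receptor-dependent activity. Divide each clone's signal by the same preparation's isotype control, report net lowering, and keep the lowest ratios.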